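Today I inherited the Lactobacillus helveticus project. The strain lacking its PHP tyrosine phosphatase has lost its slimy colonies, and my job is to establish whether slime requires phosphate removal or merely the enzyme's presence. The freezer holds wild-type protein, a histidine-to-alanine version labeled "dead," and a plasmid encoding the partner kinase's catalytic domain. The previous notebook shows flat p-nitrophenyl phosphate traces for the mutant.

What would I conclude if this mutant brought the slime back? Very little, because "dead" refers only to an artificial substrate. It might still strip the kinase, perhaps helped by protein contacts or simply by having enough time. Adding a phosphopeptide assay wouldn't settle that. The precedent is slim, but checking takes one blot.

I'll make the motif III arginine-to-alanine mutant as my likelier null, and express the kinase domain in E. coli so it comes out phosphorylated. Each 50 µl reaction gets 5 µg of kinase, 5 µg of phosphatase, and 1 mM manganese chloride, for two hours at 37°C. I'll start at pH 8, since even wild type may barely work at 7. Wild-type, EDTA, and buffer-only tubes go alongside.

My readout is phosphotyrosine over total kinase, with buffer-only set to one. Only a mutant that holds near one goes into cells, with folding and expression checked. If wild type restores slime and it doesn't, catalysis is probably needed. Slime despite a hyperphosphorylated kinase would point toward a structural job.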